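Raising the voltage can erase simulated calcium selectivity

When you estimate ion selectivity by counting crossings in molecular dynamics, it is tempting to raise the voltage to collect more events. Doing so can erase the preference you want to measure. In a charge-scaled model of the CaV1 calcium channel in mixed salt, Ca²⁺ crossings outnumber Na⁺ crossings by tens to one at 100 mV, but the ratio is about one to one at 200 mV. The faster run makes a selective pore look unselective. This happens even though single-salt current–voltage curves are linear over the physiological range, so that linearity is no reassurance.

Be alert whenever you drive competing divalent and monovalent ions through a pore, especially if one excludes the other by blocking. In this model, Na⁺ alone conducts about ten times better than Ca²⁺ alone. The mixture favors Ca²⁺ at 100 mV because Ca²⁺ occupies the filter and obstructs Na⁺. A possible explanation for the collapse is that the stronger field weakens this block or helps Na⁺ slip past. Alternatively, the model's scaled charges and restrained backbone could make its block unusually fragile.

For this kind of model, count mixed-salt crossings at about 100 mV rather than 200 mV, and gain events by running longer. With 0.15 M of each salt, Ca²⁺ crosses a few times per microsecond and Na⁺ roughly once in ten microseconds, so even tens of microseconds give only a rough ratio. Compare ratios only at matched effective voltage. With scaled charges, a workable definition of that voltage is the scaling factor times the input field times the box height.

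Do not treat the 100 mV ratio as the physiological value. It is tens of times lower than a rough estimate from equilibrium barriers, and that voltage probably already costs some selectivity, although pathways missing from the barrier estimate could also contribute to the gap.

The collapse is established for this modeled open state with equimolar salts, and a similar loss occurs in TRPV channel simulations. Other pores, force fields and mixtures could have different thresholds, and the result does not show that real channels lose selectivity at 200 mV. For your own system, run the mixture at the intended voltage and at a clearly lower one, no higher than about 100 mV, long enough to put confidence intervals on both ratios. Two high voltages could agree simply because both have erased the preference. If the lower voltage is clearly more selective, use it and report its ratio as a probable lower bound.

Start near 100 mV, and accept a higher voltage only when its ratio agrees with the lower-voltage one within usefully narrow intervals.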